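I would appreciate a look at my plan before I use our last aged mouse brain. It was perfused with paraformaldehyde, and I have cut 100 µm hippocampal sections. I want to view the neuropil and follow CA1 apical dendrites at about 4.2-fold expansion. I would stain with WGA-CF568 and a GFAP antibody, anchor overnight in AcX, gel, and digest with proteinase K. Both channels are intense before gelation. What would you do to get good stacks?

What stands out is that AcX is the only thing holding your WGA in the gel. It reacts with amines, which your antibody has in plenty, but WGA carries few lysines. Two equally intense channels can therefore end up very different, with the architecture channel mostly washed away.

Switch to indirect labeling before you commit this brain. The doses below will need tuning.

1. Lightly permeabilize, then leave the sections in biotinylated WGA (5–20 µg/mL) overnight or beyond. Wash well, and complete your GFAP staining.
2. Bind acrylamide-modified streptavidin (10–20 µg/mL, overnight) and wash off the excess. This is the essential step, and it belongs ahead of gelation. The streptavidin becomes part of the network and marks where the WGA was. Use buffers without free biotin, or the dye will have nowhere to bind.
3. Proceed through AcX, gelation and proteinase K.
4. Remove the enzyme by washing, then introduce a biotin-coupled fluorophore (about 1 µM, overnight), which thus avoids damage during polymerization. Wash and swell the gel.

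Reports from other laboratories are inconsistent, so rehearse on less precious tissue. Include a WGA-free section to show endogenous biotin and stray binding, and a WGA-CF568 section to measure the loss, for which the evidence is only qualitative. With acquisition matched, divide its total background-corrected fluorescence after expansion by the total from that same piece of anatomy beforehand. That fraction is R, and at your expansion the average brightness will be about R/74 of the original. Do not assume the antibody value of roughly 0.5. Base your exposures on these expanded gels.

At 100 µm, also watch the section's core, because the stain may penetrate just a few tens of micrometers from either face. Incubate longer or cut thinner if the core is faint. If the whole gel is faint, see whether briefer digestion saves more biotin-binding capacity. Apical trunks should be within reach despite somewhat thinner labeling, though the finest axons will not be.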